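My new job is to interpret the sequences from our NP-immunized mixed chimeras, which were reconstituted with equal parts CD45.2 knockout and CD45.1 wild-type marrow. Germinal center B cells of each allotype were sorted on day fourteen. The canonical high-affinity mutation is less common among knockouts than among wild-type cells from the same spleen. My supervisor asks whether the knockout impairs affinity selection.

I cannot yet say whether the knockouts are low or their partners are high, since competition can alter selection of wild-type cells too. I need matched littermate:CD45.1 chimeras made and immunized alongside knockout ones. Merely subtracting their gap would leave the question open. I will compare mutation frequency in knockouts against littermate cells, then in CD45.1 cells across the two chimera types, with confidence intervals across mice. If mainly the CD45.1 frequency rises, the apparent impairment is mostly a wild-type gain. Until then, I will describe only a difference between competitors.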